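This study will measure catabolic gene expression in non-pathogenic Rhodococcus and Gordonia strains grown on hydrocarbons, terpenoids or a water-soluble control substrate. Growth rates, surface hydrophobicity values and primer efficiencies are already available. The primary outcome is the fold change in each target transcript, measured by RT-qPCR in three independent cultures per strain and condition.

Samples will be lysed enzymatically, because steel bead beating seldom recovers intact RNA from these mycolic acid-containing bacteria. Drained cells (about 10 mg) will receive 100 µL of lysozyme at 40 mg/mL for 1 h at 37 °C, without SDS. Silica column purification and DNase treatment will follow. TRIzol will not be substituted, as it performs poorly after digestion.

Preparations will enter the analysis if they show distinct ribosomal bands, a 23S:16S ratio above 1, A260/280 above 1.8, A260/230 of at least 2.0 and negligible amplification without reverse transcriptase.

Nearly all should be intact, but validation is limited to one laboratory. A pilot spanning every substrate class will therefore estimate the success probability, p, which hydrophobicity predicts poorly. Assuming independence, the chance of at least three successes among four cultures is p⁴ + 4p³(1 − p). We will grow four when p is around 0.9 and five when it is around 0.8.

Fold changes will be normalized to validated reference genes. Small or transient effects will require comparison with cells stabilized at harvest, because incubation may alter transcripts.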